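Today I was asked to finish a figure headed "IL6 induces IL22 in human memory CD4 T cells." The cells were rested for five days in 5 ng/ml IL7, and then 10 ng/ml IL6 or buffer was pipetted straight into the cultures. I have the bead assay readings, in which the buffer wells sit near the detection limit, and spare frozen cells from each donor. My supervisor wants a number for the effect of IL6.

Normally I would subtract buffer from treated and be done, but that credits IL6 with any help it got from IL7. Low background doesn't reassure me, since a costimulus can be silent until its partner arrives. I only know of this synergy in a mouse cell line, so I can't guess its size here.

I'll thaw more cells, rest them as before, and wash them well. Half will get their 5 ng/ml IL7 back and half will go without. Each half gets buffer, a positive control, and IL6 at 1, 10 and 50 ng/ml. The lower doses matter because a saturated response can conceal cooperation.

For every donor and dose, I want (both − IL7 only) − (IL6 only − buffer). Reproducibly positive values indicate synergy, provided they persist per viable cell and the positive control still works after withdrawal. The second bracket is the number my supervisor wants.

Harvesting at 24 hours limits starvation but could miss later enhancement, and washing may leave some priming. Meanwhile, I'm adding "in the presence of IL7" to the heading.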